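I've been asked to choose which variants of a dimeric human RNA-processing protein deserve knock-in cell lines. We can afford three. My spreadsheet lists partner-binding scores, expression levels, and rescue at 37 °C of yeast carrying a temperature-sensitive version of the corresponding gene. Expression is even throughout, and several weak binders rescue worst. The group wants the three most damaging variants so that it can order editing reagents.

My shortlist depends on whether those scores reflect what each variant can do alone. Inactivated yeast protein may still hold the partner, pushing serviceable weak binders to the bottom despite even expression. Because this protein dimerizes, the resident could also support a badly damaged variant in mixed dimers. I could pick three mild variants and discard the worst one.

Before ordering, I need to rescore the panel, including the good rescuers, without resident protein.

1. I'll move the same plasmids into a host with a doxycycline-repressible chromosomal copy and confirm depletion with a blot that distinguishes yeast from human protein.
2. I'll include wild type, empty vector and, if available, a partly defective normal binder, whose score should hold steady.
3. I'll compare hosts at 37 °C so that temperature cannot explain a change.
4. If only weak binders recover, I'll re-express the temperature-sensitive protein to see whether their poor growth returns.

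The evidence is limited and points both ways, so I must check the bias variant by variant. Defects measured after depletion will decide the shortlist.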